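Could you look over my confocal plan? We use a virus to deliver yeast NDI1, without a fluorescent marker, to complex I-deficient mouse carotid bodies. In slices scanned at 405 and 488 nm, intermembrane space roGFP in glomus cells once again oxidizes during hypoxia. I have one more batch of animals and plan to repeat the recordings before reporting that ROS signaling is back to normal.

Spend that batch on matrix-targeted roGFP, because NDI1 faces the matrix. Hypoxia normally lowers ROS there, but NDI1 can turn the fall into a rise while your intermembrane signal looks normal. Follow each cell through hypoxia and recovery, and subtract its baseline 405/488 ratio from its hypoxic ratio, both corrected for background. Compare wild-type and deficient slices, each with and without NDI1. A reversible positive change confined to NDI1 cells means the rescue has altered where ROS rises. Evidence for this reversal is limited, so establish its size in pilot slices.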